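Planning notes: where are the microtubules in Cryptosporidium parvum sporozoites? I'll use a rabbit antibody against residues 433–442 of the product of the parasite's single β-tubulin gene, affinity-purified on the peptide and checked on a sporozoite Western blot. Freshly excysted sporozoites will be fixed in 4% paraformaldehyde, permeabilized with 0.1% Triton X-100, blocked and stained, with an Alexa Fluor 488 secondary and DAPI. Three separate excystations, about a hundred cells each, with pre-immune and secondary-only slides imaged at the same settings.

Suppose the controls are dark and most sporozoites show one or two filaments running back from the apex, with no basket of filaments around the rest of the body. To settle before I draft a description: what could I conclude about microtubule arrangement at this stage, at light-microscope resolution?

My dark controls would support the filaments being specific, but the missing basket is a negative result, so I need to ask whether this antibody could overlook one. A short peptide epitope could be absent from another tubulin isoform. Here, though, there is only one β-tubulin gene, and every microtubule needs β-tubulin, so there is no second isoform from which to build an invisible array.

Next, what differs between my sample and the materials used to validate the antibody? The peptide is unmodified and the blotted protein is denatured, whereas cellular tubulin is assembled, fixed and possibly modified. Residues 433–442 lie in the C-terminal tail, which can be glutamylated, and that need not affect all microtubules equally. However, the tail projects from the outer surface, and modification usually varies among subunits. To erase a basket, nearly all its epitopes would have to be blocked against a polyclonal antibody while neighbouring filaments stained well. I cannot exclude that, but dimmer staining seems more likely than complete disappearance.

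Could the preparation selectively lose a basket? Paraformaldehyde is imperfect for labile microtubules, but apicomplexan subpellicular microtubules are typically very stable and resist detergent. Visible internal filaments also show that antibody gets in. Even a basket too closely spaced to resolve in such a slender cell should give a peripheral or broad glow, rather than one or two distinct lines.

I would therefore conclude that, in most freshly excysted sporozoites, the detectable microtubules form one or two longitudinal filaments extending back from the apex, with no detectable subpellicular basket around the body. I would call them filaments because each could be a single microtubule or a bundle, and I would leave open any very short microtubules crowded at the apex, which light microscopy cannot resolve.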